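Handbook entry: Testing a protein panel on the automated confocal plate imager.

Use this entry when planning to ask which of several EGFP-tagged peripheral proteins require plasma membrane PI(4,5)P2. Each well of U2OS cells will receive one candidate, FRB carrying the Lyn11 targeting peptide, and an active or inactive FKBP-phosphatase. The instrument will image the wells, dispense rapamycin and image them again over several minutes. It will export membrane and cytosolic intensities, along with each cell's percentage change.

Reserve wells without the anchor for every candidate. Lyn11-FRB itself reduces membrane localization of at least one oligomerizing, lipid-binding protein in COS-7 cells. Whether your candidates do the same in U2OS cells needs checking. Inactive-enzyme wells cannot tell you because they contain the anchor too, and percentage change discards the starting level.

1. Before dispensing, image each candidate alone and with the anchor. Match expression, total DNA and time since transfection, so these cannot account for a difference. This is the essential comparison.

2. Give lipid reporters their own wells, since several also lower localization of the protein known to be affected.

3. From mean membrane intensity M and mean cytosolic intensity C, compute L = 100 × M/(M + C). Compare these values without normalization, so baseline losses stay visible.

4. Measure free EGFP, because cytosolic proteins score above zero. Complete release leaves about 100 × L(EGFP)/L(baseline) percent of the starting signal, so a low baseline narrows the observable fall.

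5. Where the anchor reduces L, first try less of it or a different tether. These are unproven remedies, so verify both baseline recovery and rapamycin-triggered release of a PI(4,5)P2 reporter.

6. Retest weak responders and nonresponders without the anchor by co-expressing constitutively active 5-phosphatase IV for 14 hours. Include inactive enzyme and candidate alone. To verify selective depletion, confirm that a PI(4,5)P2 reporter leaves the membrane while a phosphatidylserine reporter remains. Loss only with active enzyme supports direct or indirect lipid dependence. It doesn't prove the anchor concealed a response, because enzyme and timing have also changed.

7. Classify each nonresponder. If L was unaffected by the anchor and well above the floor, enter "retained over minutes," which leaves recruitment and assembly open. If the anchor reduced L, enter "inconclusive" and base the call on step 6.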